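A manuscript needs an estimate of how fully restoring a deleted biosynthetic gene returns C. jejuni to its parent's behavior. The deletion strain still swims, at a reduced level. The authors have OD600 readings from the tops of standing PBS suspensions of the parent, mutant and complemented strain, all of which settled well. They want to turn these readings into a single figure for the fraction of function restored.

Sinking clumps remove turbidity, so percent autoagglutination is A = 100 × (initial OD − later OD) / initial OD. The fraction restored is therefore (A of complemented strain − A of mutant) / (A of parent − A of mutant).

That denominator depends on the medium. Partly impaired cells can settle normally in PBS or plain Mueller-Hinton broth, leaving only noise to divide by. Remeasure in Mueller-Hinton broth with 0.002% Tween-20 at 24 hours, since the gap may close by 48. This condition is not widely validated, so compare all three media and confirm a reproducible gap before dividing.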